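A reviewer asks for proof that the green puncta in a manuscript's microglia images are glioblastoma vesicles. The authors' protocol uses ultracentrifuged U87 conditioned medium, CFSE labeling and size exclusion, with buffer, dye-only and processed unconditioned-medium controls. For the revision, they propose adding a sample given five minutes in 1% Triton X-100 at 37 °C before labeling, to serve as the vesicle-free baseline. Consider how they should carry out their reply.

**1. Can the new sample be assumed to be vesicle-free?**

No. After this treatment, ultracentrifuged 231-Br vesicles still yield puncta and show no obvious dimming on cells, and U87 material might do likewise. If vesicles withstand the detergent, or if CFSE labels protein aggregates, the supposed baseline would contain labeled particles. Low readings in the other controls exclude neither possibility.

**2. What should the authors measure?**

They should split one preparation, mock-treat half, and give the other half Triton. After identical labeling and purification, they should compare particle counts, fluorescence and electron micrographs, then image equal eluate volumes on replicate microglial wells beside their controls. The sample qualifies as a blank only if its labeled particles are gone and its cellular signal drops to the dye-only level.

**3. What if the puncta remain?**

That would not rule out uptake. Longer treatment with more detergent per particle is the first thing to attempt, with the measurements repeated to learn whether it helps. While the source remains unidentified, the authors should show the reviewer the control and replace "vesicle uptake" with "cell-associated CFSE-labeled material."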